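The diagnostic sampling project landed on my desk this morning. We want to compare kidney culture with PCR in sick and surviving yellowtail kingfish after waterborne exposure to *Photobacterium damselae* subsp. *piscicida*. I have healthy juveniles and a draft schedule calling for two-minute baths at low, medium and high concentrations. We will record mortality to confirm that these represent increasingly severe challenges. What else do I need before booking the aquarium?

The schedule assumes that stronger baths cause more disease, and with unbroken skin I doubt they will. The organism seems to enter poorly, leaving mortality low and irregular right up to 10⁷ CFU/mL. I could keep changing concentrations and still have few sick fish to sample.

What I need is the same entry site on every animal. Once our approval covers it, I will anesthetize each fish, nick the tail 1–2 mm with a scalpel, and move it straight into the aerated bath for two minutes.

Support for this is slim, and our isolate could differ. Three weeks beforehand I will therefore run tenfold steps from 10⁴ to 10⁷ CFU/mL, with about 20 cut fish per step over two tanks and intact fish alongside. I want deaths rising with dose in both tanks.

Marked dose groups can later live together, because uninjured companions seldom pick this up. Fresh cuts might change that, so I will hold nicked, sterile-bath fish both among them and on separate water. Moribund fish will be euthanized and sampled immediately.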